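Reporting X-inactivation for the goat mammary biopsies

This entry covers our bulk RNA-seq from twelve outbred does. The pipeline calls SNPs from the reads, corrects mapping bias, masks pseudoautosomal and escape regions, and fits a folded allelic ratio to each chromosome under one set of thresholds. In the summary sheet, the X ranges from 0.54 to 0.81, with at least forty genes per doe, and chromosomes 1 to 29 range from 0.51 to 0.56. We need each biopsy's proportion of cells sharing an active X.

1. Keep all twelve does. An X ratio misleads when the sample is also imbalanced on autosomes, as might follow pooling, contamination or chimerism. The warning sign is a folded estimate of 0.60 or higher on either of the two autosomes closest to the X in size. Here every autosome has been through the same analysis and none exceeds 0.56, so there is nothing to rerun.

2. Read the X estimate directly as the approximate cell fraction. Each cell expresses the retained genes from one X, so 0.81 means that about four in five sampled cells use the same copy.

3. Describe values below 0.60 as showing no clear skew. Counting noise makes slight skew hard to tell from an even split.

4. Leave the parent of origin blank. Unphased reads show how strongly one X predominates, but cannot show whether it came from the dam or the sire.

5. Enter each value with its tissue and gene count. The figure describes the cells in that biopsy, and the count tells later readers how much information supports it.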